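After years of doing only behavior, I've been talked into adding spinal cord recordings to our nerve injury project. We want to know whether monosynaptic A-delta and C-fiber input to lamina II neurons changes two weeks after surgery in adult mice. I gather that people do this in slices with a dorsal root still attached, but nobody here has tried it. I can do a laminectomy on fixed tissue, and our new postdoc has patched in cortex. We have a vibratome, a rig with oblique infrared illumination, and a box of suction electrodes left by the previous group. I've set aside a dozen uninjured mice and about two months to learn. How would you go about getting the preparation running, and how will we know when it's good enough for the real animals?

Spend the first month on dissection, since root health usually decides success, and practice on spare carcasses. Under deep anesthesia, perfuse with ice-cold, oxygenated sucrose solution and remove the cord by laminectomy, as extrusion tears off roots. Keep 8 to 10 mm of the roots your injury affects, usually L3 to L5, without stretching them. Support the cord in agar and cut 400 to 500 µm transverse slices, or parasagittal ones if you need better rostrocaudal connectivity. Recover at 32°C for 30 minutes.

Choose a snug suction electrode and first establish thresholds using compound action potentials in spare roots. With 0.1 ms pulses, try roughly 25, 100 and 500 µA for A-beta, A-delta and C fibers. Patch in the translucent band, holding at −70 mV. The usual monosynaptic criteria are no failures over 20 pulses at 2 Hz for A-delta, with stable latency, and at 1 Hz for C fibers. Measure root length to estimate conduction velocity, which should be below about 0.8 m/s for C fibers.

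I would start injured animals once three consecutive mice each yield at least two stable 20-minute recordings, with root responses in most cells and both monosynaptic inputs appearing regularly. If you see spontaneous EPSCs but nothing evoked, suspect the root entry zone or suction seal. Then interleave injured and sham mice blind, marking the operated side before slicing.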